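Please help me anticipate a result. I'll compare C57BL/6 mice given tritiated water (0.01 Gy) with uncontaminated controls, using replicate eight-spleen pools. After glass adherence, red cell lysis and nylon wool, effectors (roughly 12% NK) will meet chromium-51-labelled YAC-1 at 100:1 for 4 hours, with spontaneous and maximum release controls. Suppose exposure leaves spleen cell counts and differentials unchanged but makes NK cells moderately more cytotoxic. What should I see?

Tritium carried over from the mice could in principle add counts, but washing removes tritiated water, and the weak beta emission of any bound remainder will not register in a gamma counter set for chromium-51.

The preparation also does more than enrich. Ammonium chloride, if that is your lysis reagent, can temporarily depress NK killing, while glass and nylon wool remove regulatory macrophages and may retain some activated NK cells. To erase your difference, these steps would have to act preferentially on the exposed cells or nearly abolish killing. That is unlikely with brief lysis, thorough washing and matched handling, though you should compare the final NK percentages.

Saturation could hide an increase too, but 100:1 means about twelve NK cells per target. Unstimulated C57BL/6 effectors should give very roughly 20–40% specific lysis in four hours, leaving ample headroom.

You should therefore see moderately higher chromium release with the exposed pools, for illustration 35–40% specific lysis against 30%, calculated as (experimental − spontaneous)/(maximum − spontaneous). The target-only controls are common to both groups. With matching NK proportions, the increase indicates greater killing per NK cell on average.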